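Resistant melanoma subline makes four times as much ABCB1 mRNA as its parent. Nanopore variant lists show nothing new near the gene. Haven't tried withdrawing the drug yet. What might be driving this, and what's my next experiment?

My best bet is increased transcription, either induced by the drug or maintained by an epigenetic change. Amplification comes next, as it is common at ABCB1 and your variant lists don't exclude it. A broad gain's breakpoints may lie far away, and Sniffles, if that's your caller, can miss large gains that are visible in read depth. Less likely is a rearrangement that supplies another promoter, such as the SLC25A40 fusion.

Before any bench work, compare binned nanopore depth across ABCB1 and several megabases either side in both lines, normalised to the genome average. Relaxing filters or realigning may still miss a gain or get its size wrong, so accept a call only if its boundaries match the depth changes. A gain approaching fourfold could explain everything, and ddPCR would confirm it. If you have methylation calls, compare the promoter too.

Your next experiment is the withdrawal. Grow resistant cells with and without drug, and measure ABCB1 by RT-qPCR at days 0, 3, 7, 14 and 28. Alongside, run untreated parent and parent given a sublethal dose for 24 to 72 hours, all in triplicate at matched confluence. Freeze resistant stocks first.

A fall within days, especially with induction in the parent, points to a drug response. A slow decline suggests fading epigenetic memory or loss of extrachromosomal copies, which copy number will distinguish. Stable expression without a gain calls for RNA-seq or 5′ RACE to look for a new promoter, then ATAC-seq.

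Also repeat the dose response with about 100 nM tariquidar. If sensitivity doesn't return, ABCB1 may be a bystander.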